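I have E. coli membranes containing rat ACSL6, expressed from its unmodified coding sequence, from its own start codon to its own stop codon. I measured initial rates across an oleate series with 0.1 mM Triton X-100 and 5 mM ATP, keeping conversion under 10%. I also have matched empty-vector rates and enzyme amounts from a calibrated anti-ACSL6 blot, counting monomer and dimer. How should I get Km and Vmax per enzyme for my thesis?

Your protein ends at its own stop codon, so its C-terminus is native. That matters because a short tag at that end can make human ACSL6 around tenfold less active than an N-tagged version while leaving its curves looking normal. Experience varies between labs, and anyone using such a fusion should check it against untagged enzyme. Yours is already untagged, so you can proceed with the standard analysis.

At each oleate concentration, subtract the rate for an equal amount of empty-vector membrane and divide by the amount of ACSL6 in the reaction. Fit those values by nonlinear regression to v = Vmax[S] / (Km + [S]). Inspect the residuals and confirm that your concentrations extend both below and well above Km. If you have independent membrane preparations, fit each one and report the mean and spread.

Your detergent, ATP and conversion levels are suitable. Describe Km as apparent, since oleate partitions into membranes, and state the construct and assay conditions beside the results. No recloning or correction factor is needed.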